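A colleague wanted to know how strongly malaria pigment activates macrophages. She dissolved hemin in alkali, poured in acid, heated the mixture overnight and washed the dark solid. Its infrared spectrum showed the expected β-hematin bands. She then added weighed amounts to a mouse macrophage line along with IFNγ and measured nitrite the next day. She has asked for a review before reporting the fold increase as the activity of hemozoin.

Remake the material with crystal size under control. Stir while the hemin dissolves, keep stirring while adding propionic acid dropwise over 20 minutes to about pH 4, and then leave it still at 70°C for 18 hours. After washing and drying, accept it only if scanning electron microscopy shows uniform 0.8–1.0 µm crystals and powder diffraction gives sharp peaks.

Pouring in the acid favors clumps of crystallites around 0.1 µm across, which show the same infrared bands. Weight for weight, these are more stimulatory. At 50 µg/ml, expect them to roughly triple the nitric oxide induced by IFNγ, where parasite-sized crystals roughly double it. Those figures rest on one mouse line, so she should assay her old and new batches together.

She should not conclude that her first result exaggerated the real pigment. Natural hemozoin carries lipids and can be more active than acid-precipitated material, although that evidence is limited and leaves crystal size unmeasured. To learn the direction of any bias, she needs natural pigment beside her validated batch at equal heme doses.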